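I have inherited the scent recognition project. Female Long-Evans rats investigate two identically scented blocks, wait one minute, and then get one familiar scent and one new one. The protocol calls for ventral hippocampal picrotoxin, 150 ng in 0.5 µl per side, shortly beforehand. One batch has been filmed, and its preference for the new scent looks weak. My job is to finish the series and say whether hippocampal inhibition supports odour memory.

Above all, I need to find out whether this dose causes seizure signs in our rats. Despite its subconvulsive label, it can set off wet dog shakes in most animals, and occasionally full seizures, with no aversive stress. It can also reduce sampling. Either could flatten scent preference, so these are my leading explanations.

I'll rescore the existing films and pilot downward until signs disappear. I can't assume 100 ng is low enough, or borrow reassurance from better-tolerated dorsal infusions. The evidence comes mainly from male Lister hooded rats exploring objects, and other laboratories' findings are mixed, so anyone using these notes should check their own animals.

Signs tend to start within 5–30 minutes, so I'll watch continuously from infusion through testing, noting shakes, facial twitching, wild running, clonic movements and loss of posture. Ruling out nonconvulsive seizures would take electrophysiology.

I'll fix exclusions now: any convulsive seizure, or less than 5 seconds of investigation in either phase. I'll report signs for every infused rat. Mildly affected animals will pass those rules, so I'll also plot impairment against shake counts.

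Next I'll compare sample sniffing and line crossings across treatments. Thirty seconds is a rough exposure guide for objects, but reaching it wouldn't erase a treatment difference.

Then I'll calculate (novel − familiar)/(novel + familiar), compare treatments directly, and test the treatment-by-scent interaction on raw times before examining each scent. Extra sniffing of the familiar scent would suggest forgetting. Less sniffing of the new one could mean altered salience or novelty processing.

I also want counterbalanced muscimol at dorsal and ventral sites, because object recognition can need the dorsal hippocampus even at one minute. Ventrally I'll pilot 250 ng, as 500 ng can act nonspecifically. Impairment with picrotoxin alone would suggest disruption of connected regions.

Unless the deficit survives without signs or reduced sampling, I'll write "impaired novelty preference" and name those confounds.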